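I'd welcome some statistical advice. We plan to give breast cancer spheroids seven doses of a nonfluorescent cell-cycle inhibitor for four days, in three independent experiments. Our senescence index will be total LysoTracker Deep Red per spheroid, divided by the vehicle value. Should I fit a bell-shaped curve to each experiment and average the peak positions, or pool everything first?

Background glow from the drug can be dismissed, since it doesn't fluoresce. But your index depends on how much there is to measure, and such indices flatter whoever has most. In attention research, distractible people can look like better learners because they have more distraction to learn to suppress.

Your freely growing controls will have the most stainable tissue. Arrest could therefore register as reduced senescence, and any fitted peak could be noise.

In prostate spheroids, total Deep Red marks the live outer layers and declines with ATP; arrest barely raises mean intensity. I suspect yours will agree, so measure ATP in the imaged wells before choosing a model. If both decline together, rename the index viability and fit each experiment with a descending sigmoid, or two downward steps if arrest and killing separate. Then summarise the EC50 for each phase across experiments.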